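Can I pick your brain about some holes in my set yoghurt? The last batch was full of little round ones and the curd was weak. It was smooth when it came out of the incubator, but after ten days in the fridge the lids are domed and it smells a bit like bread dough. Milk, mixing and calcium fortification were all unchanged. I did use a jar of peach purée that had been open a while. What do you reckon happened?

That sounds very much like yeast from the peach purée. Yeasts tolerate acid, grow slowly in the fridge and ferment the fruit's sugars to carbon dioxide and alcohol. That explains the delayed holes, domed lids and doughy smell, and the gas would have broken up the curd too. Throw out the batch and the purée without tasting either, and don't use any of that yoghurt as starter.

For the next batch, I'd do this:

1. Use freshly opened, heat-treated purée, or heat your own to 85 to 90 °C for five minutes and cool it covered. Freeze leftovers in single portions.
2. Start with fresh culture, and keep your milk, mixing and calcium as they are.
3. Wash and sanitise pots, lids and utensils, taking apart any seals or valves, since the spoiled batch may have seeded them.
4. Chill promptly after incubation and check that the fridge holds 4 °C or below.

To confirm the source, make a few plain pots alongside the peach ones. Before discarding the old purée, you could also spike one clearly labelled test pot, handling it last and bagging it. Hold one of each at about 25 °C for three to five days, with foil or push-on lids so pressure can escape, and don't eat them. If only the old purée pot swells, you have your answer. If you have a lab, budding cells under the microscope are quicker evidence, and you can plate the purée and yoghurt on yeast and mould agar for five days at 25 °C.

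Should the plain pots swell too, suspect the equipment, packaging or starter, and replace or resanitise them one at a time. Gas-forming lactic acid bacteria are the runner-up if you find no yeast, and the same cleanup applies.

It's worth keeping one warm pot from every future batch, as it will usually show yeast trouble well before the refrigerated ones do.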